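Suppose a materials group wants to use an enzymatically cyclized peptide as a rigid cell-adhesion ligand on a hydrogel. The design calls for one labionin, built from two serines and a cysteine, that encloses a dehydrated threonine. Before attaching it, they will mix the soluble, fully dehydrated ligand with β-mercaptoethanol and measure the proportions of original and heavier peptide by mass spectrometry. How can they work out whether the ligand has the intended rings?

Most people would first equate the fraction gaining 78.01 Da with the fraction uncyclized. Following the chemistry shows why that fails.

Dehydration produces two dehydroalanines (Dha) and one dehydrobutyrine (Dhb). Cysteine adds to one Dha, and the reaction either stops at lanthionine or consumes the second Dha to form labionin. Neither step changes the mass, so three species weigh the same:

- The open chain has free cysteine, two Dha and Dhb.
- The lanthionine product has one Dha and Dhb.
- The labionin product has only Dhb.

An adduct would exclude the third species only if Dhb were inert. Yet in at least one scaffold, Dhb inside labionin adds the thiol under mild conditions that leave its linear counterpart unreacted. Whether this ligand does so needs checking, and a linear control cannot answer that.

The tests must therefore target what differs among the species. Iodoacetamide, on a separate aliquot, marks the first with +57.02 Da. Hydrolysis, derivatization and LC-MS distinguish the second from the third. The group should attach the ligand if it shows labionin without lanthionine or free cysteine.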